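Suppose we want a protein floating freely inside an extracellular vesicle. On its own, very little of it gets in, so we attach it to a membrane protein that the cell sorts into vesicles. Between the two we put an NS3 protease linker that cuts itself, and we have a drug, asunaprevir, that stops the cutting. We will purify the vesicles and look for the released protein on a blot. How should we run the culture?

Run it with no drug at all. You may be tempted to block cutting and wash later, but those vesicles stay almost wholly uncut, even after days of warming. Left alone, the linker seems slow enough to let cargo get aboard anyway. So harvest at about two days, and regard the cleavage you have then as final. If you need more free protein, try a DnaB mini-intein. Our evidence covers just one anchor and cargo, so blot your own vesicles before and after a day at 37 °C.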